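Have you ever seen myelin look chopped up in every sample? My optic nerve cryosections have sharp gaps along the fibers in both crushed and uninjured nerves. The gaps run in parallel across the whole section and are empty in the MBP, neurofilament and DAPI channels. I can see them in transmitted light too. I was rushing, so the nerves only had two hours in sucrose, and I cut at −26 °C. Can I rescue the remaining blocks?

That sounds like sectioning chatter, and the blocks are probably usable. Parallel gaps through every channel, including in uninjured nerves, mean the section has physically cracked. Cutting at −26 °C makes the block brittle, and the short sucrose step may have contributed.

Let one block equilibrate at −18 to −20 °C for 30 minutes. Fit a fresh blade, tighten the holder and chuck, check the anti-roll plate, and cut slowly and steadily at 14 to 16 µm. Inspect a few sections in transmitted light before staining. If gaps persist, rotate the block 90 degrees. Cutting damage stays parallel to the blade edge, whereas existing cracks keep their orientation in the tissue. Spongy holes suggest ice crystals.

If it still shatters, try thawing one block and rinsing off the OCT in cold PBS, provided the nerves were fixed. Leave it in 30% sucrose at 4 °C overnight, give it 30 minutes in OCT, and refreeze in isopentane chilled on dry ice. This can improve cutting, but won't repair existing cracks or ice damage.

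Test on a spare uninjured nerve so you don't use up a crush site. If the damage is permanent, measure only intact regions, with the same exclusion rule for both groups, and use new nerves for any fragmentation scoring.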